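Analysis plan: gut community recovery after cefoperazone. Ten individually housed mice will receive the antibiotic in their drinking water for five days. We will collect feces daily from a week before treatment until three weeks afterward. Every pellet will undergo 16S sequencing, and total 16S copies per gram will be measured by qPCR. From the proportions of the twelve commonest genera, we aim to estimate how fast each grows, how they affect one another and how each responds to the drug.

Before interpreting coefficients, we will divide all qPCR totals by their overall mean and calculate the variance of this scaled load, N. A variance near or above 1 will rule out interpreting growth rates fitted from proportions. Well below 1, we expect reasonable agreement with absolute estimates.

For proportions p, dosing u and reference genus D, the Lotka-Volterra model is:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting proportions alone fixes N at 1, which appears to endanger only the interactions A. Under large load swings, however, growth rates g can lose all agreement with an absolute fit, while interactions hold up fairly well and drug effects B best.

Because this guidance rests on limited mouse data, and variances far above 1 are untested, we will check it. We will fit both log-ratio and log-abundance changes by ridge regression, taking abundances as Np. After subtracting the reference's coefficients from the absolute fit, we will correlate the fits separately for g, A and B.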